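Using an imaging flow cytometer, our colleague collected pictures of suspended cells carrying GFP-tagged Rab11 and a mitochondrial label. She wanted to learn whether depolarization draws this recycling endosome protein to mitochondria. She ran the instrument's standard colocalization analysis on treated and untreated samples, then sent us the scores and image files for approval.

Plot intensity across mitochondria in images from each sample before interpreting those scores. Endosomes can gather alongside mitochondria without sharing pixels, and collecting more cells will not correct that blind spot. If resolvable peaks lie apart, export both masks for all samples. Within sliding windows containing both labels, compute min(m/p, p/m) × (m + p)/(2u) from the mitochondrial area m, Rab11 area p and union u, then average. Set the window width using separate controls on this instrument. Flat colocalization scores alone cannot rule out recruitment.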